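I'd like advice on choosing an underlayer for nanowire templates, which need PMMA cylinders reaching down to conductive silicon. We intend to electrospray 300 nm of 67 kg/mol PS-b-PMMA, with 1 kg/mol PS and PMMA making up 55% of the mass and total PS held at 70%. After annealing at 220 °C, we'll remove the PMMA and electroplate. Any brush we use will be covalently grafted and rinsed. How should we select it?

People often worry that spraying will wash the underlayer away, but grafting prevents that. Your difficulty is that the published surface recipes describe a copolymer alone, and in your film it is the minority ingredient.

The smallest molecules in a melt can have a large say at its boundaries. Chain ends are more easily placed at a solid surface, so short chains probably build up there and tip the balance between orientations. Your short PS can cover a styrene-rich brush best if the cylinders lie flat. Copy the customary recipe and you would have no pores down to the electrode, a failure easily blamed on the plating bath.

The usual 70% styrene brush, which makes neat cylinders vertical, should be expected to make yours horizontal. It is lamellae that mostly stand up on it in such blends. I can't name a brush that will stand your cylinders up, because the evidence doesn't extend to other compositions. Graft a series, say 50%, 55%, 60% and 65% styrene with 70% for comparison, and coat each with the real blend at full thickness. Locate the primary GISAXS position q* by tracking it from low loading, and reject surfaces whose dominant in-plane peak lies near 0.87q*. Plate only when a cross-section shows continuous cylinders reaching the substrate.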